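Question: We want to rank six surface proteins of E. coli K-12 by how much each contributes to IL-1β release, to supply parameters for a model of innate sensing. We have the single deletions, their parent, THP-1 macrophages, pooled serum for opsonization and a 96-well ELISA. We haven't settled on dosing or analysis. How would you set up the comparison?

Best answer: Start by asking what else varies among the things you are ranking. If it also pushes the score up, your league table will partly be a table of that. Learning researchers meet this when they count choices of the worse option as exploration. Once rewards reverse, people who merely stick with their old favourite rank as keen explorers.

Surface deletions can change how readily bacteria are phagocytosed, especially after opsonization. If ingested bacteria drive release in your system, a mutant that is eaten more will put its protein too low on your list, and one that is eaten less will put it too high.

So don't treat a common multiplicity as a common intracellular dose. Run several inocula of each strain, both opsonized and unopsonized, since opsonization can lower IL-1β even while raising uptake. Spin briefly, allow 30 minutes, and give an hour of an antibiotic confirmed to kill every strain outside the cells. Wash, lyse and plate one set of wells, keeping another in antibiotic for later IL-1β and bacterial counts.

Avoid simply dividing cytokine by colonies, because release may be nonlinear or independent of uptake. Plot it against intracellular load, and compare each mutant with the parent where their loads overlap.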